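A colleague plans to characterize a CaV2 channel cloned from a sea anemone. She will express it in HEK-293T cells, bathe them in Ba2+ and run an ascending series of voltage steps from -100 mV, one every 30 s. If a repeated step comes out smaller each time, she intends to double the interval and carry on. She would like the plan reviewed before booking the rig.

Lengthening the interval is the standard response to dwindling peaks, but it can fail. Trichoplax CaV2 in HEK-293T cells keeps losing Ba2+ current with 60 s rests at -100 mV, despite being stable in Ca2+. That warps a voltage series, because position in the series affects each peak. For that channel, 50 ms at -200 mV just before each test step ends the loss, leaving a constant current smaller than the starting Ba2+ current without it.

Why does the current dwindle? The mechanism is unknown, and very slow recovery from inactivation remains possible. She can choose her protocol without settling that.

What she does need is a check, since the remedy isn't established for her anemone channel. If her peaks fade, she should repeat a step to +10 mV with and without the prepulse and plot peak amplitude against pulse number. She should begin with a few cells, as -200 mV can damage seals. If the prepulse removes the decline, she should adopt it for all the recordings she will compare.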